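In HeLa cells, knocking out the sorting adaptor AP-1 barely changes how fast GPI-anchored cargo leaves the Golgi, yet makes exit take 1.5 to 2 times as long as in controls when nocodazole removes microtubules. Brefeldin A inhibits AP-1's upstream regulators BIG1/2. In HeLa cells carrying GBF1-M832L, it roughly doubles exit time with microtubules intact, but blocks exit for at least two hours without them. Measuring Golgi fluorescence decay only in intact cells therefore misses or understates these dependencies.

With microtubules intact, both perturbations produce many tubules carrying different cargoes together. The likely explanation is that these drain the Golgi without proper sorting. Alternatively, nocodazole, which also scatters the Golgi, may create a greater need for these factors.

Before concluding that a sorting factor contributes little, measure exit both ways.

1. Prepare control and perturbed cells with and without 10 µM nocodazole, added four hours before cargo release and maintained.
2. For brefeldin A, use GBF1-M832L cells, since otherwise it collapses the Golgi. Add 10 µM at release or five minutes later. In a parallel sample, wash it out at 60 minutes, which restores export in nocodazole to nearly control speed.
3. Release one fluorescent cargo synchronously from the endoplasmic reticulum, for example with the RUSH system, adding 100 µg/mL cycloheximide to every sample. Image for two hours, outlining all Golgi stacks with a marker such as GalT.
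4. Compare half-times of decline from peak fluorescence, or report the fraction retained if nothing leaves. Measure arrival separately, since slow arrival can mimic slow exit, and look for excess tubules.

Controls should slow only modestly in nocodazole. If they stop exporting, that arm is uninformative. A defect that grows in nocodazole shows a role in microtubule-independent export, but does not measure the factor's share of normal traffic.

Under brefeldin A, the cargoes TNFα and VSVG are also delayed with microtubules and retained without them. The reversible block also works in GBF1-M832L HEK293T cells. Partial BIG1/2 knockdown, however, delays transport in both conditions without blocking it. Whether the microtubule contrast extends to other cell lines, cargoes or sorting factors isn't established, so run the comparison there.

Fluorescence decay alone is enough if you only want bulk exit speed in intact cells, or only need to know whether transport is affected and already see a clear delay.

Otherwise, let the comparison decide. If the defect does not grow and carriers look normal, use the intact-cell result. If it grows or tubules are excessive, report both conditions and examine sorting. One workable, qualitative approach is to co-release GPI-anchored cargo with the cation-dependent mannose 6-phosphate receptor and compare shared tubules in intact control and perturbed cells.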